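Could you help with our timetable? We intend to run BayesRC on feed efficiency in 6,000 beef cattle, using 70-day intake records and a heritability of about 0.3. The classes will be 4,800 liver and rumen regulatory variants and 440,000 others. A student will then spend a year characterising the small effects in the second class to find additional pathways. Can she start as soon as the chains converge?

Her start date hinges on an assumption that weak signals fitted in a large background group really arise there. Where predictors are correlated, a weak signal can be carried by any of several, and sheer numbers favour the background. Convergence shows only that the model makes this allocation consistently.

In your cattle, SNPs well beyond a regulatory region can be in linkage disequilibrium with it. Your student might spend her year assigning pathways to echoes of the liver and rumen variants that you already have.

When an annotation includes all of about 4,000 causal variants, BayesRC sometimes places only a couple of hundred effects outside it, and sometimes two or three thousand. Her material could thus be largely real, largely leaked or some of each.

I would make calibration her first task. Have her simulate phenotypes on your 6,000 animals at heritability 0.3, retaining both classes. She should start with wholly annotated causes, move successively larger fractions outside, and record every scenario whose replicates reproduce your counts by class and component. If the wholly annotated case does, the small effects alone cannot justify the year. In that event, have her sum inclusion probabilities over 50 kb windows and pursue any well-supported large outside effects that are only weakly linked to the annotation.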